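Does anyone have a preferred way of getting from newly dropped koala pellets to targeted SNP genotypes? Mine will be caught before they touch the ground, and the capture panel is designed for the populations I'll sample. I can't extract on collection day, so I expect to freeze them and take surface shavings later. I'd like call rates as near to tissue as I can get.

Wash them first. Shavings from frozen pellets leave about two thirds of loci uncalled, while washes leave about a sixth, close to tissue. Within two hours of defecation, put an intact pellet into a 5 mL tube with 800 µL of CD1, the PowerFecal Pro lysis buffer. Invert it ten times and remove the pellet. Do both, because buffer alone isn't enough. Freeze the liquid immediately at −20°C and extract it with that kit within a month. For pellets as fresh and clean as yours, make this your standard method.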